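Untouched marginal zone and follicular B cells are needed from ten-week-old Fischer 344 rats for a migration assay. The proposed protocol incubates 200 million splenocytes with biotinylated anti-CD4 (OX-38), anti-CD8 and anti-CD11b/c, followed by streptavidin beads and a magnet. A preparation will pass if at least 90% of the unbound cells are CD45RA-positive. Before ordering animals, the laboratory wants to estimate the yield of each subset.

The yield follows from which cells bind beads. Let the input hold M marginal zone and F follicular B cells, let s be the fraction surviving handling, and let d be the fraction of marginal zone cells captured through CD4.

Follicular cells escape anti-CD4, so their output is sF. Marginal zone output is sM(1 − d). Dividing each output by its input gives recoveries of s and s(1 − d), so:

d = 1 − (marginal zone recovery ÷ follicular recovery).

In mice, d should be near zero. In rats, most marginal zone B cells display CD4, nearly half as strongly as CD4 T cells. A separation that captures those T cells should therefore give d of roughly one half or more, leaving mostly CD4-low survivors. That estimate comes from staining, not measured depletion. Both subsets are CD45RA-positive, so the purity criterion cannot detect the loss.

To bring d toward zero, replace anti-CD4 with anti-CD3 or anti-TCRαβ. Screen every cocktail antibody against both subsets in unseparated spleen, defining marginal zone cells as CD45RA-positive and HIS57-bright. Then confirm with absolute counts that the two recoveries are similar.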